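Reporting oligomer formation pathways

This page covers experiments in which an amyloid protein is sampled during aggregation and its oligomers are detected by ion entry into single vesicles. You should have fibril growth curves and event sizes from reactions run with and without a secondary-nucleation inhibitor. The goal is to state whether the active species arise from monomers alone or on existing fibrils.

1. Suspect neutralisation when activity falls further than the kinetics predict, because even primary products can be silenced. Test the inhibitor on preformed aggregates.
2. Track strong and weak events separately, since a rise well before fibril growth suggests primary formation.
3. Add about 2% seeds, because bypassing primary nucleation should favour secondary products.
4. Try a chemically unrelated secondary-nucleation inhibitor, which should reduce secondary products and spare primary ones.
5. Assign origins only when these tests agree, because the true secondary product may be the less suppressed population.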